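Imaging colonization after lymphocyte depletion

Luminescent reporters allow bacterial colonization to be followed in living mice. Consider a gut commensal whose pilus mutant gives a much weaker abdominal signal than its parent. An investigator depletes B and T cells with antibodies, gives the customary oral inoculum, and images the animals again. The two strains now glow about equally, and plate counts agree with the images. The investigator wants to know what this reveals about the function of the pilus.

The inoculum was chosen in intact mice and carried unchanged into depleted ones. In a more permissive host, it may be enough for a poorly attaching strain to catch up, perhaps because both strains approach a maximum burden. Plating verifies the camera's reading but cannot exclude this possibility. Evidence for such masking comes from limited work in another system, so it must be checked directly.

Give depleted mice each strain at the customary dose and at one tenth of it, going lower if needed. Look for a dose at which the parent colonizes reliably, well above imaging background, while the mutant lags. Repeat with about ten new animals per group, add a complemented mutant, and report all doses. Measuring the effect of depletion also requires intact mice at those same doses.

A gap that survives verified depletion points to a function beyond evading lymphocytes. An immune explanation gains support if the strains remain equivalent near the parent's colonization threshold and diverge in intact mice only as adaptive responses arise.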